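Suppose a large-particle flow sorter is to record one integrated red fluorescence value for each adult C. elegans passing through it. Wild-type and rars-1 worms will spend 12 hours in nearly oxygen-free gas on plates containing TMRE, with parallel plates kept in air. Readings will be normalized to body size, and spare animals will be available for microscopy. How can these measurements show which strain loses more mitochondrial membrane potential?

Begin with what the detector adds together. After severe hypoxia, TMRE stains both ordinary mitochondria and puncta, even in wild-type worms. In muscle, nearly all the puncta coincide with aggregates of a mitochondrial protein. After background subtraction and size normalization, we can write

T = M + P,

where T is the total, P comes from puncta, and M is the remaining staining. For any two groups,

ΔT = ΔM + ΔP.

We cannot assume that ΔP is zero. Puncta are few in air, and much reduced or absent in hypoxic rars-1 mutants, so their abundance varies with both factors in this design. How much they affect potential estimates is not established.

Nor can we assume that ΔM is the right answer. If puncta bind dye regardless of potential, P could conceal a fall in M. If they are polarized mitochondrial material, P is real signal, and subtracting it could create apparent depolarization. Their overlap with aggregates fits either explanation.

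The sorter cannot separate these terms, which leads to the following procedure.

First, collect confocal stacks from spare worms of each strain and treatment. Count puncta per field on maximum projections, blind to group, and report the counts apart from intensity. If they are rare everywhere, T needs no correction for them.

Second, if they are common anywhere, measure T and M in the images by including and then masking puncta, with the same detection settings for all groups. If ΔT and ΔM lead to the same conclusion, report both.

Third, if the conclusions differ, test whether P depends on potential. Treat hypoxic worms with an uncoupler such as FCCP and confirm that ordinary mitochondrial staining collapses.

Persistent puncta support trying the image-based ΔM in place of the sorter's total. Vanishing puncta may be true signal, so without persistence, report both differences and leave the change in potential unresolved.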